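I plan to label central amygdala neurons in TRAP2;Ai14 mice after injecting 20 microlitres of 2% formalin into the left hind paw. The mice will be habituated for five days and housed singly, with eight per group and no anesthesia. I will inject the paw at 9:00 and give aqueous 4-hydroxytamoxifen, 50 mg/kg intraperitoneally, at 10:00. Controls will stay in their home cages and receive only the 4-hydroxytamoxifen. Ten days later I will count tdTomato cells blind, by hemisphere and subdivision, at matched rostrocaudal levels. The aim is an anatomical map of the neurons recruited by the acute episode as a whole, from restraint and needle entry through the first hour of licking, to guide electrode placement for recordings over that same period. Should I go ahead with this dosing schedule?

The timing depends on when CreER and the drug are in the same cell together. Restraint, the needle and the first burst of pain should start Fos transcription within minutes, but CreER protein takes longer to build up and then lingers. Aqueous 4-hydroxytamoxifen reaches the brain quickly, needs no conversion by the liver, and clears over a few hours. Given at 10:00, it should meet CreER made in response to both the 9:00 injection and the later phase of licking. I would therefore not expect the one hour delay to lose the beginning of the episode.

The drug will still be around after the licking subsides, and the paw will remain inflamed, so some neurons recruited later will probably be labelled too. No dosing time gives you a sharp one hour boundary, and the aqueous preparation already keeps that tail short. Once the drug has cleared, continuing soreness should add little, while cells that have recombined keep making tdTomato. Ten days is ample for them to fill. Some label will spread into axons, but you are counting cell bodies, so that should not move cells between subdivisions on your map.

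The home cage control would be a problem if you wanted to claim that these neurons respond specifically to formalin pain. You want the whole episode, however, and your electrodes will see the restraint and needle responses as well. A saline paw injection would subtract part of what you are trying to find. The intraperitoneal injection will recruit some neurons of its own, possibly overlapping those driven by paw handling, but both groups receive it, so it is a shared background that should mainly make the difference a little conservative.

Habituation and single housing limit activation from novelty and cage mates, and avoiding anesthesia removes a strong stimulus to the central amygdala. Counting by hemisphere and subdivision at matched levels preserves the side and position you need for targeting. Fos will miss neurons that are inhibited or fire only briefly, but you need a guide to where recruited cells concentrate, and the recordings will supply the timing.

I am fairly confident the schedule suits that purpose, so go ahead as planned.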